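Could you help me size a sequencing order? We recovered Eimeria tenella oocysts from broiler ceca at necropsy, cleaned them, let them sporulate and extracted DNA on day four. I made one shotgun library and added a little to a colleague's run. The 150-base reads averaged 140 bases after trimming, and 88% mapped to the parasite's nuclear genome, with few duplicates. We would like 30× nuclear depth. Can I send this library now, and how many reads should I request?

A hasty calculation would count all 150 bases of every read as useful and leave you near 25×. Allow for trimming and mapping, and your library is ready to go.

DNA extracted this soon after harvest can give almost no parasite reads, probably because host and bacterial DNA survives cleaning. Such batches benefit from about five weeks in dichromate at room temperature before extraction. Your 88% nuclear mapping shows that this preparation is already nearly pure, so waiting would gain you very little.

Use the ordinary calculation:

Reads = target depth × genome size ÷ (trimmed length × nuclear fraction).

For you, that is 30 × 53,000,000 ÷ (140 × 0.88), or about 13 million reads. Request around 15 million to leave a margin for duplicates and uneven pooling. If the facility quotes read pairs, that means 7.5 million pairs.

Submit the same library you tested. When the data arrive, confirm that the mapped fraction has held and classify the unmapped reads as you normally would.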